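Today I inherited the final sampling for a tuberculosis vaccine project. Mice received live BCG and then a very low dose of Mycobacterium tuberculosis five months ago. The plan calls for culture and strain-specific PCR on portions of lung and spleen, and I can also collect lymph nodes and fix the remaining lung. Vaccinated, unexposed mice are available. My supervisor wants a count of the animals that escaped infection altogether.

What would a negative lung tell me this late? The mouse might have avoided infection, or it might have reduced the bacteria below detection. Counting both as escapes would inflate protection.

I need a protein that only the challenge organism makes. BCG lacks the region encoding ESAT-6 and CFP-10, so those are my candidates. Tuberculin would be useless for this because BCG shares many of its antigens.

I will keep lung-draining node cells alive, stimulate them with peptides from those two proteins, and count cytokine-producing T cells above the medium-only level. I will also stain lung for the same proteins, if I can verify an antibody on known positive and negative tissue, and have someone score it blind. Blank sections won't excuse skipping the T cells, as memory may be all that remains.

My table will separate mice with clear bacterial infection, mice with only repeatable immune or staining traces, and mice negative throughout. Doubtful results stay unresolved. I am extrapolating from slim evidence in SIV, so the vaccinated, unexposed mice must set my background. Traces won't prove that live bacteria remain, and a fully negative mouse may still have been infected.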